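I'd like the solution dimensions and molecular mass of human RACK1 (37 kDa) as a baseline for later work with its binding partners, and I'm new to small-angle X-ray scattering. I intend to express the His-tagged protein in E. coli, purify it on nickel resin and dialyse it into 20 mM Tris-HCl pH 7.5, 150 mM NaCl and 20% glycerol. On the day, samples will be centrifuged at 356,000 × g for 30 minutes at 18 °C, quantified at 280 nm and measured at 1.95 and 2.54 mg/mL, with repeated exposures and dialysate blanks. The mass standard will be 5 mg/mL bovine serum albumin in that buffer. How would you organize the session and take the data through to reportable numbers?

I start with what differs between RACK1 and its standard, since the mass comes from their ratio. Glycerol raises the solvent's electron density, cutting contrast by roughly a fifth and intensity by about a third. Both proteins experience that loss, however, and their partial specific volumes are similar. The residual error is probably around 10% or less, far from the twofold difference between monomer and dimer. The blank must still match closely, so I would dialyse the albumin too.

Albumin's own association does not cancel. If a tenth of its mass is dimer, forward scattering rises by 10% and RACK1 comes out about 9% light. Repulsion at 5 mg/mL pushes modestly the other way. That limits precision without threatening the assignment, and I would check for a radius of gyration near 3 nm, gel-filtering the albumin if it is much larger.

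I would therefore go ahead as planned. After spinning, I would take the upper supernatant and measure its absorbance against dialysate, using each protein's own extinction coefficient and including the tag for RACK1. I would run albumin and both RACK1 samples in the same cell at the same temperature, each bracketed by dialysate, adding a twofold dilution if the signal allows. Then I would normalize for transmitted intensity, discard frames that drift, average and subtract the blanks.

A Guinier fit with qRg below 1.3 gives Rg and I(0), and the pair-distance distribution gives the maximum dimension and a second Rg. The mass is 66.4 kDa multiplied by RACK1's I(0)/c divided by albumin's I(0)/c, with c in mg/mL. I would cross-check it with a concentration-independent estimate such as the volume of correlation. For a monomer, I expect roughly 37–40 kDa and an Rg of 2–2.5 nm, and I would report both concentrations, the fitting ranges and a mass uncertainty of about 10–20%.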